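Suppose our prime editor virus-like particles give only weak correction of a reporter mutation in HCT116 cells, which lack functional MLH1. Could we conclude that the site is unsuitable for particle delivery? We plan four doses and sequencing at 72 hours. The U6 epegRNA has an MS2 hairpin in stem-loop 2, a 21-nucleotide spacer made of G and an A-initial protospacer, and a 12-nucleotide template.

Mismatch repair is the usual suspect for weak prime editing, but your cells are deficient in it.

Your verdict on the site would, however, rest on a single reagent that has been modified to make it easier to express. A tool that is slightly compromised may do well given unlimited supply and time, yet fail when both are short. That failure looks exactly like a difficult target.

Particles provide little editor, briefly, and the guide is often the scarce partner. The G in front of your protospacer probably reduces loading and may slow opening of the DNA. All four doses would share that handicap, so you could abandon a perfectly usable site.

The conclusion wouldn't follow, then. An added 5′ G can by itself lower particle editing some three- to fivefold, though this is known for only a few targets. Rebuild the spacer at 20 nucleotides, once with its native A and once with G in place of the A, and verify that cloning adds nothing. Produce and concentrate these together with the original, then run replicated series at equal particle doses. Score indel-free correct reads over all aligned reads. If the extension is responsible, a 20-mer should pull ahead below saturation.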